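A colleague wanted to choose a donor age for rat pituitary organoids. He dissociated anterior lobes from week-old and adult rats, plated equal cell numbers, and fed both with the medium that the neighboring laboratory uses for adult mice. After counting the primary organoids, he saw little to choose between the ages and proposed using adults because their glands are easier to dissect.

That choice is premature. In mice, this heavily supplemented medium curbs neonatal organoid formation and masks a large advantage over adults. Rats may respond similarly. He should replate fresh preparations of each age in both the borrowed medium and its supplemented base containing only RSPO1, EGF, cholera toxin and p38 inhibitor at unchanged doses. If pup yield jumps while adult yield holds, the simpler medium should guide his choice. The recipe is unproven in rats, so if that pattern fails, he should omit factors individually and retest the necessary ones together.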